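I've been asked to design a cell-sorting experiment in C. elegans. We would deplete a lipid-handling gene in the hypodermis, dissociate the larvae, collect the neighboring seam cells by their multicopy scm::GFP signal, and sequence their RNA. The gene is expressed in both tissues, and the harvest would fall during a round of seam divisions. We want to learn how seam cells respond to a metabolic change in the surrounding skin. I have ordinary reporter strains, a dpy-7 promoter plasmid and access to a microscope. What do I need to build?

The standard design would put a hairpin RNA under dpy-7 in a transport-defective strain, but that promoter is weakly active in dividing seam cells. Blocking transport wouldn't stop my sorted cells from making the hairpin themselves. I need dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis.

I also needn't begin with the mutant. In ordinary C. elegans, a hypodermal GFP hairpin strongly suppresses hypodermal GFP and leaves scm::GFP looking as bright as ever. Other labs' experience of spread is mixed, though, and a partly silenced cell could still pass my sorting gate. I'll test my lines before dissociating anything.

My construct will run from dpy-7syn1 through an outron, the leader that trans-splicing removes, into a few hundred base pairs of target exon. Then come srf-3a intron 5, the same fragment inverted, and the p10 3′UTR. The first version will target GFP in worms with reporters in both tissues, single-copy if I can get them. I'll recognize carriers by a red co-marker and photograph them beside non-carrier siblings of the harvest stage, holding exposure constant and below saturation.

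Should the skin stay bright, I'll generate fresh lines. Should both tissues dim, I'll cross into sid-1 mutants, which can't import silencing RNA. A recovered seam beside silenced skin would indicate transport, and I'd sort from that background. If both stayed dim, I'd suspect leakage and verify the promoter or inject less construct.

Once only the skin dims, I'll put in the lipid gene. The reporter can't vouch for that gene, so I'll use single-molecule fluorescence in situ hybridization to confirm that its seam transcripts are intact. Otherwise I could mistake direct knockdown for a response to the skin.

My benchmate asks, "Does anyone actually know why the seam stays green?"

I tell her it's unsettled. The seam might receive very little RNA, or its abundant reporter might mask partial silencing. The second possibility would undermine my sequencing, so I'm ordering the probes before I book the sorter.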